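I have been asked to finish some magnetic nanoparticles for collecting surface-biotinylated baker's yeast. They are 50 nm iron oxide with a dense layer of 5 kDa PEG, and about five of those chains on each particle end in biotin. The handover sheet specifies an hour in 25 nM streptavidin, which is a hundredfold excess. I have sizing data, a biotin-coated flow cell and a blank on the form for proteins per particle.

Writing "five" could overstate the loading tenfold or more. My biotin chains are no longer than the rest, so their tips will spend most of their time covered. If the association constant drops to 10²–10³ M⁻¹s⁻¹, then 1 − exp(−kCt) at 25 nM for an hour comes to roughly 1–9%. I am borrowing that range from gold, so I need my own titration. Sizing will not reveal the missing protein.

First I will request particles with 3 kDa PEG surrounding the 5 kDa biotin chains, since exposure should help most. Meanwhile I will try micromolar streptavidin on the present stock.

For both coatings, I will feed particles gradually into stirred protein at 25, 250 and 2,500 nM. Once they are washed and equally diluted, I will measure early capture in the flow cell, deduct blocked-surface sticking, and check that delivery is not limiting.

Provided the exposed version levels off, it becomes my standard. I will enter m = 5 × (sample rate/standard rate), noting that this assumes five proteins at saturation and a linear response. The share carrying nothing is exp(−m).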